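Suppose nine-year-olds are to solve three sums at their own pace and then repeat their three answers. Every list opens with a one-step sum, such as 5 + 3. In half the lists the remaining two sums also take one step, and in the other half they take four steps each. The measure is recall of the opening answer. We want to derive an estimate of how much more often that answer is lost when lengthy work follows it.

A child's recall of a computed answer depends on its position, the work after it, and its own sum's length, since long sums leave answers less well remembered. If these add, then:

Recall difference = position effect + later-work effect + own-length effect.

The last term can mask forgetting when delay conditions contain different shares of long-sum answers. Here every scored answer comes first and from a one-step sum, so the first and last terms are zero. Simply subtract the proportion recalled before long sums from the proportion recalled before short ones.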